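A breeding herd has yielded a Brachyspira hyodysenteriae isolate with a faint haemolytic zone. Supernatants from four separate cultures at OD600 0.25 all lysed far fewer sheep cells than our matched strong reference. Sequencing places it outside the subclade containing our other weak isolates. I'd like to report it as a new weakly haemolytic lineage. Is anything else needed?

Yes, test it at OD600 0.55 first. Some strains look weak on agar and at 0.25 but reach full activity in denser culture. Four replicates at one density cannot exclude that, and your isolate's position makes it a priority.

Harvest independent cultures at both 0.25 and 0.55, within about 0.05. Treat your strong reference and a confirmed weak subclade member identically. Add supernatants to washed sheep erythrocytes, with sterile broth and detergent controls, and calculate percentage lysis from absorbance as 100 × (sample − broth)/(detergent − broth). Repeat saturated assays with diluted supernatants.

Make separate comparisons with the reference at each density, corrected for multiplicity, and judge their size against control variation. If your isolate catches up, report strong capacity with density dependence. If it stays clearly lower at both, report it as weak despite its ancestry. Take a later sample if lysis is still increasing, since 0.55 rests on limited evidence.

Until then, its status is unresolved. Neither outcome tells the herd's veterinarian whether it causes dysentery.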